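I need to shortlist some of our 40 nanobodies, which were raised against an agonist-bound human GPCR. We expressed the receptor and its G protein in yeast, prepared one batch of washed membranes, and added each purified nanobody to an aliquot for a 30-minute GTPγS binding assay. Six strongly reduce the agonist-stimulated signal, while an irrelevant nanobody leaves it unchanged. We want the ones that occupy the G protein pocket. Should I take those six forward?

Your signal arises when receptors already in the membranes catalyze nucleotide exchange on G protein, so a pocket binder should lower it. Such binders can instead raise output when coexpressed for hours in living yeast, apparently by helping more receptor reach the surface. You added purified protein to one batch of isolated membranes, where receptor number is fixed and no trafficking occurs. Take the six forward. Rank them by background-subtracted inhibition relative to the irrelevant nanobody, run concentration curves, and confirm active-state preference with an agonist-affinity shift.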